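A veterinary diagnostician would expect undiluted DNA to give the most sensitive PCR. Yet extracts of sheep nasal swabs can reveal more mycoplasma carriers when diluted tenfold, because something in them, possibly background DNA, inhibits amplification. What looks like a fact about the animal can reflect an obstructed enzyme.

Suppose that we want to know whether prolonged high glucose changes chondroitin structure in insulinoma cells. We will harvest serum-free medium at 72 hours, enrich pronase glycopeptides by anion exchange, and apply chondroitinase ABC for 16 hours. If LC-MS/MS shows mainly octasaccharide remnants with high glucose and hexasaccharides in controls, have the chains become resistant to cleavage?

This inference also reads biology from an enzyme's performance in an extract, whose other contents may set the pace.

- The swab extract corresponds to the enriched medium.
- PCR corresponds to chondroitinase digestion.
- The unidentified inhibitor corresponds to nucleic acids, which bind the exchanger and inhibit the lyase.
- A missed carrier corresponds to a missing hexasaccharide, left two sugars longer.

If stressed cells release more nucleic acid, ordinary chains could look resistant.

Since this inhibitor is known, you can destroy it instead of diluting the sample. Treat desalted aliquots from both conditions with benzonase and 2 mM MgCl2 for two hours at 37 °C, heat-inactivate, ultrafilter, and then add chondroitinase. Measure short and long remnants beside untreated aliquots, and consider a structural explanation only if the difference survives cleanup.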